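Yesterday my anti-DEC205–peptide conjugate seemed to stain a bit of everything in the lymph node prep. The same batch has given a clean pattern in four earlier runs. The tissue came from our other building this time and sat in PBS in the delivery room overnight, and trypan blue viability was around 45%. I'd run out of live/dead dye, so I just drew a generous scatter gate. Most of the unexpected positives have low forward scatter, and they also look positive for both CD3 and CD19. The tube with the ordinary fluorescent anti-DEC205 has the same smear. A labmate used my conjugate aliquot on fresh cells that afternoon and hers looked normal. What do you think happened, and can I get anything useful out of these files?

The smear is almost certainly dead and dying cells from the night in PBS. They take up antibodies nonspecifically, which explains the low forward scatter, the CD3/CD19 double positivity and the same pattern with ordinary anti-DEC205. Your labmate's normal result with the same aliquot says the conjugate is fine.

You may be able to rescue a qualitative answer. Gate on singlets, tighten the scatter gate to remove the low forward scatter events, and exclude everything positive for both CD3 and CD19. If you recorded an unused channel, use it to remove autofluorescent events too. Then, if your panel allows, look at CD11c-positive, MHC II-positive cells within the CD3-negative, CD19-negative population. Apply the same strategy to one of your good runs to check that it preserves the real DEC205-positive cells.

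If the familiar pattern reappears, record it as consistent with your earlier results. I wouldn't report frequencies or intensities, or pool these files with the other four runs. Scatter won't remove every dying cell, and dendritic cells survive storage poorly, so the survivors no longer represent the original node.

For the repeat, have the nodes placed in cold RPMI with 5 to 10% serum, carried over on ice and processed within a few hours. Arranging a direct handover is the easiest way to avoid the delivery room. If an overnight delay is unavoidable, keep them whole in medium at 4°C and expect some losses. Check viability before spending any conjugate, aiming for above about 80%, and include Fc block and a viability dye. If yours hasn't arrived, borrow some DAPI, propidium iodide or 7-AAD, whichever fits your panel. Any of them works on unfixed cells when added shortly before acquisition.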